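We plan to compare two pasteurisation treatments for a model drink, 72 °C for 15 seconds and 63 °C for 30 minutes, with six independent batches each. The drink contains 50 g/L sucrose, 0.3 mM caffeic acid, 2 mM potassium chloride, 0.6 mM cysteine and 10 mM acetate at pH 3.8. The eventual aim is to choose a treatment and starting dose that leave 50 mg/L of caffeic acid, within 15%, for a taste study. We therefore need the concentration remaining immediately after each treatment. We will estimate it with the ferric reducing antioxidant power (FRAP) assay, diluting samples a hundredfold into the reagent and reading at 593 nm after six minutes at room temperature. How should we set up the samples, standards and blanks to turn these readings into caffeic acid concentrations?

FRAP measures reducing capacity, so the first issue is how much of that belongs to caffeic acid. You start with 0.3 mM × 180 g/mol = 54 mg/L. Assuming two electrons per molecule, that supplies 0.3 × 2 = 0.6 mM of electrons. Cysteine, at one electron each, could supply another 0.6 mM. Even if caffeic acid yields twice as many, the potential excess is 0.6/1.2 = 50%, well beyond your tolerance. Dilution leaves that ratio unchanged.

Cysteine alone reacts sluggishly in acidic FRAP reagent, which makes a drink blank without caffeic acid look sufficient. However, iron oxidises caffeic acid to a quinone, which cysteine can reduce or add to, regenerating a catechol that reduces more iron. The mixture may therefore give more colour than its separate parts, and that blank would miss the excess.

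Would standards made in the complete drink fix this? They would only if their cysteine matched the samples, and your two treatments may oxidise different amounts. Cysteine loss could then masquerade as caffeic acid loss. Standard addition would not reliably separate them either. Sucrose, chloride and acetate are minor concerns, since they barely reduce the reagent.

I would therefore block the thiol before the assay. Take aliquots from every batch before and after heating, and chill them immediately. Bring them to about pH 6.5 with excess N-ethylmaleimide, starting with 5 mM for ten minutes, then run FRAP promptly. Put a caffeic-acid-free drink blank and 0 to 0.4 mM caffeic acid standards in fresh drink through identical steps. Read each at exactly six minutes, subtract the blank, interpolate, and multiply mM by 180 for mg/L. Your starting dose is then 50 mg/L divided by the fraction retained.

Take two precautions. First, confirm that 0.3 mM caffeic acid reads the same after blocking with 0, 0.3 and 0.6 mM cysteine. Second, check a sample from each treatment by HPLC before fixing the dose, because adducts formed during heating may still reduce iron.

I am confident that simple blank subtraction is unsafe, and moderately confident that the blocked assay will meet your 15% requirement.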